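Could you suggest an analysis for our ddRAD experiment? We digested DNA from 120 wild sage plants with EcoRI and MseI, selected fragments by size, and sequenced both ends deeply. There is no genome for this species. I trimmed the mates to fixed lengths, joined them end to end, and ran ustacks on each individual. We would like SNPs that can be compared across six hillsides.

Each consensus from ustacks already represents a whole locus, so ustacks can cluster those sequences across individuals just as it clusters reads. That lets you bypass cstacks, which may silently drop most shared loci in deep libraries.

1. Write all consensuses to one FASTQ with constant high quality scores and unique headers identifying the individual.
2. Run ustacks with `-m 1 -M 2 -N 4`, so that single records count.
3. Retain clusters containing at least 60 distinct individuals.
4. Search these against themselves with blastn and keep one representative of each group sharing at least 98% identity. Otherwise, two alleles can pass for two invariant loci.
5. Map reads with Bowtie 2, genotype with GATK at a minimum of about eight reads, and remove SNPs beside the junction, where indels cause artifacts.

Experience comes from a few plant datasets, older software and enzymes favouring low-copy DNA. Screen your tags for repeats and compare against your own cstacks run. If heterozygosity looks excessive, tighten the mismatch and identity settings, since paralogs may have merged.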